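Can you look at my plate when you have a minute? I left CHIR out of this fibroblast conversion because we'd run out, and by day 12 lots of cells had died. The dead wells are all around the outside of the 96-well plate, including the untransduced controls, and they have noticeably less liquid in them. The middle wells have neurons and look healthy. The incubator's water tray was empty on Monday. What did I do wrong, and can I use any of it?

This looks like evaporation from the empty water tray. Edge wells dry fastest, concentrating the salts, which explains the low volumes and dead controls. Missing CHIR would have affected the middle too.

- Refill the tray with sterile water and add it to a weekly check.
- Keep the middle wells going with their normal half feeds, excluding any with visibly low volume.
- Next time, use only the inner 60 wells and put 200 µl of PBS in the outer ones.

The healthy wells are fine for staining and pilot data, labelled as having no CHIR. If all your controls were on the edge, repeat before quoting an efficiency, with controls in the middle. Restock CHIR and include wells with and without it, since in dopaminergic conversion of adult fibroblasts, omitting it can lower TH yield.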